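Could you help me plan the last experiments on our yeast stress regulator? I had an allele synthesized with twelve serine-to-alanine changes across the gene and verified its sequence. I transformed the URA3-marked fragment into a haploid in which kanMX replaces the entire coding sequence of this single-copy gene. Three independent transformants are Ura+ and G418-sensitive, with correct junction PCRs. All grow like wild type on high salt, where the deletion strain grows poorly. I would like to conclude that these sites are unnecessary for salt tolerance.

Your reading is reasonable, and you can proceed with these strains. Dispersed substitutions are at risk of being erased when the recipient still holds a wild-type copy that can take part in recombination or repair, as a heterozygous deletion diploid does. You transformed a haploid lacking the whole coding sequence, so there was no such template. Your verified fragment, marker exchange, and junction PCRs support a normal replacement, and ordinary strain confirmation is sufficient. There is no reason to rebuild the allele on a centromeric plasmid.

Measure growth of all three transformants over a range of salt concentrations, alongside the deletion strain and a similarly marked wild-type allele.

Next, check whether phosphorylation fell. For at least three independent samples, divide the shifted immunoblot signal by the protein's total signal and normalize to wild type on the same gel, remembering that mobility is only a proxy. Then look for subtler effects on response timing and localization, and in a background lacking a parallel pathway.

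If growth remains normal, conclude that phosphorylation at these twelve sites is unnecessary for salt tolerance under your conditions. Unmapped sites could still contribute.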